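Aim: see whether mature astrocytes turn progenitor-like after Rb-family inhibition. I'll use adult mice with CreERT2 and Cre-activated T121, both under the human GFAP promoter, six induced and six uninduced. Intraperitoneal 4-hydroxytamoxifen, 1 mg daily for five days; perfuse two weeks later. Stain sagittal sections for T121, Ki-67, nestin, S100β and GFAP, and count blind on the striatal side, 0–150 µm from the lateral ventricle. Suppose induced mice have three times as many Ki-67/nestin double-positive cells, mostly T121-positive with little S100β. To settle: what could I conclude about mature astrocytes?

What does a Ki-67/nestin double-positive cell actually tell me? It is cycling and has a progenitor-associated filament, but neither stain records what it used to be. The strip within 150 µm of the lateral ventricle includes the subventricular zone, where adult neural stem cells and their progeny normally carry those markers.

Those stem cells also express GFAP, and the human GFAP promoter is active in them. Induction will therefore switch on T121 in resident stem cells as well as mature astrocytes. T121 staining cannot distinguish the two origins. Nor does low S100β show that a marker was lost, because these stem cells and their early progeny have little to begin with.

So what would I see if no mature astrocyte changed at all? Rb-family inhibition would push resident progenitors into additional divisions, producing more Ki-67/nestin cells that are T121-positive and low in S100β. That is the entire supposed result. A threefold rise needs only about 1.6 extra net doublings in two weeks, which is well within their capacity. Uninduced mice give me the resting size of that population but cannot control for its response to T121. The niche is thinner than 150 µm, but it probably supplies most cycling cells in the strip and can expand outward.

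I could conclude that induction increases proliferating, progenitor-marked cells beside the ventricle, most likely by expanding existing stem and progenitor cells. I could not conclude that mature astrocytes dedifferentiated. I would first use the same sections to examine cortex and deep striatum, away from the ventricle and rostral migratory stream, and add earlier time points to look for T121-positive, S100β-positive astrocytes gaining Ki-67 and nestin. Firm evidence would come from local induction with a permanent lineage label in astrocytes far from the niche, with a matched injection control and confirmation that the subventricular zone remained unlabeled.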